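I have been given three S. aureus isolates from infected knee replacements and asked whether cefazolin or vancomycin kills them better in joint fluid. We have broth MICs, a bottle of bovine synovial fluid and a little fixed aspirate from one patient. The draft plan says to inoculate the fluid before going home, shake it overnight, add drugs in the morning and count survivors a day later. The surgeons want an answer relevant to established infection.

The word "overnight" has already chosen what I would be testing. In shaken synovial fluid, S. aureus forms 5–30 µm aggregates in about 6 hours and visible clumps by about 9. Infected joints can contain either, and they may respond differently, but morning dosing would probably cover only clumps. I should let size set the dosing time. Waiting until killing looks poor would build in the answer.

1. I will inspect the whole aspirate for clumps, stain with SYTO 9 and measure each aggregate's widest span by confocal microscopy. My fallback microscopic target is 5–30 µm, though the patient evidence for it is thin.
2. I will inoculate the fluid at about 10^5 CFU/ml and shake at 37°C and 200 rpm. Results between labs are mixed, with clumps sometimes appearing in 1–2 hours, so I will pilot each isolate and fluid lot in our assay plates, imaging before, at and after 6 hours.
3. I will dose one set when most cells sit in target-sized aggregates with no visible clumps, restarting with a shorter incubation if it overshoots. A second set waits until I see clumps. Each gets an equal volume of double-strength drug in synovial fluid, added directly.
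4. At dosing, I will count parallel wells after 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C). A Gram stain will confirm dispersal, and a resazurin standard curve will cross-check the counts.
5. I will match two comparisons to each load: broth, and synovial fluid dosed at inoculation. The latter models prophylaxis, while preformed aggregates model treatment.
6. After 24 hours, I will centrifuge the plates, read MICs, disperse again and plate to find the concentration killing 99.9% of the load at dosing.

The surgeons will get a general ranking only if it holds at both sizes.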